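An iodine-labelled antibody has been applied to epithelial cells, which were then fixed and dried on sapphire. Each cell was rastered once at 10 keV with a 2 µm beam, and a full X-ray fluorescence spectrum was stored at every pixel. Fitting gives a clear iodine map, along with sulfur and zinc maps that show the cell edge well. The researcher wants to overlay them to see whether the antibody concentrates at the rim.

Suppose a cell has radius R₁ when its outline is recorded and R₂ when its label is recorded. Label on the rim then appears displaced inward by d = R₁ − R₂.

This matters when a 5 keV outline scan precedes a separate high-energy label scan. The first exposure can shrink even a fixed, dried cell, making d positive, and substrate registration cannot remove a change in radius. Such experiments should record the label first. Evidence for the effect differs among labs, and anyone using two scans can check for it with photographs taken before and after.

Here, however, each cell was scanned once. At every pixel, the iodine, sulfur and zinc counts come from the same spectrum, collected during the same dwell. Hence R₁ = R₂ and d = 0. There is no earlier outline for the label to have moved away from, and no scan order to choose.

Overlay the fitted maps directly, draw the edge from sulfur or zinc, and compare iodine at the rim with iodine further in, at the roughly 2 µm resolution of the beam. No registration or additional scan is needed.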